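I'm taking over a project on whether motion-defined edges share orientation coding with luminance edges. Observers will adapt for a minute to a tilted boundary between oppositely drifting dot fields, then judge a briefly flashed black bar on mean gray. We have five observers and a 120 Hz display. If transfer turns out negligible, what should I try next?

Before lengthening adaptation, I should notice that the material that makes the adaptor also fills its background, and is missing at test. Aftereffects can fade across dissimilar backgrounds, perhaps because adaptation includes the context. Losing the dots might therefore make me underestimate transfer and abandon a shared mechanism too soon.

For line-induced illusory contours, background similarity affects the tilt aftereffect enough that equal-luminance gray can hide transfer. The bar there belongs among matching lines without offsets. Motion edges may or may not behave alike, so my next run will check. I'll show the bar over fresh dots of the same size, density, contrast and speed, with the two directions intermingled so that no boundary remains. Gray and a dissimilar texture of equal mean luminance will be counterbalanced comparisons, and every background gets an unadapted baseline. If mismatch is responsible, the shift should be largest on the dots.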